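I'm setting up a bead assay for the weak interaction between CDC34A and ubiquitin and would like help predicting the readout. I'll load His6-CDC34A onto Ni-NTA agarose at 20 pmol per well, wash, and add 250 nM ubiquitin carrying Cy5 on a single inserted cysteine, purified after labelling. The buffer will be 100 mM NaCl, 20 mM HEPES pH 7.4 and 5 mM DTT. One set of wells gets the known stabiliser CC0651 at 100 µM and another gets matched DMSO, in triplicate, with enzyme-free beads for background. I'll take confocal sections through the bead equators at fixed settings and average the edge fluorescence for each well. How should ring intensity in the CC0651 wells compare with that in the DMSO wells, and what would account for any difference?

The rings will report how much labelled ubiquitin the enzyme holds at equilibrium. CDC34A alone binds ubiquitin very weakly, so almost none of it will be occupied at 250 nM. CC0651 sits in a pocket formed jointly by the two proteins and stabilises their noncovalent complex. Even then, occupancy may be only a few percent as a rough estimate, but the enzyme is concentrated enough on the beads for that to be visible.

Cy5 is somewhat hydrophobic, so it is fair to ask whether the compound could make the dye stick, particularly if some precipitates at 100 µM. To mimic your result, that sticking would have to depend on both compound and enzyme. Purification removes free dye, 250 nM is a low concentration, and general sticking to agarose or precipitate would appear on enzyme-free beads given the same compound. A dye-specific site is much less likely than the established ubiquitin interface. I would only check that the inserted cysteine lies away from the Ile44 face used for binding.

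DTT can also reduce nickel and weaken His-tag capture. It would have to remove most of the enzyme to erase the signal, whereas Ni-NTA generally tolerates 5 mM over a short assay. Any modest loss, like any quenching of Cy5 by nickel, should affect both sets alike. Use fresh buffer and image them after the same incubation.

Expect clearly brighter rings with CC0651, and DMSO rings that are faint or close to the enzyme-free background. The difference comes from formation of the CDC34A–CC0651–ubiquitin complex, which raises the apparent affinity for ubiquitin. No covalent loading is involved, since there is no E1 or ATP. Image in the binding mixture, because washing would quickly release the complex, and report the background-subtracted difference, since a fold change over a near-zero DMSO signal will be unstable.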